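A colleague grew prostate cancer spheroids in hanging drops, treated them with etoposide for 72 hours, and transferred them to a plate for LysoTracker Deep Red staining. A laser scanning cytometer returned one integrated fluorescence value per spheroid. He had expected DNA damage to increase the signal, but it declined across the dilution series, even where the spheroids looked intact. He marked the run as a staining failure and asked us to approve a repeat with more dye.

The decline is what a working assay should produce. Deep Red labels the viable outer layers, so integrating over a spheroid measures living tissue, whether a scanner or a microscope collects the light. Etoposide can halt growth at doses that leave the structure intact. Those spheroids finish smaller than controls, and any slight brightening from stress is too weak to compensate. More dye would not restore the missing tissue.

He should keep the data, subtract background, and express each value as a percentage of vehicle. He should then fit a descending sigmoid, or two downward steps if a shoulder separates arrest from killing. Each step's EC50 lies halfway between its own upper and lower levels.

The useful repeat keeps the staining unchanged and adds an ATP measurement on each spheroid after scanning. EC50 values within about twofold would support using the scan as a viability assay. That check matters because experience with this readout is narrow, and may not extend to longer treatments or drugs that act on lysosomes.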